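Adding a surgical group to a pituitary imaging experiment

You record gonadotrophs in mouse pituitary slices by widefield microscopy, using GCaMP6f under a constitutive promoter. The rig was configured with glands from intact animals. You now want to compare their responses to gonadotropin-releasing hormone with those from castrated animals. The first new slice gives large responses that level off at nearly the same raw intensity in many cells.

Check whether those pixels have reached the camera's maximum. Gonadectomy can brighten resting arcuate kisspeptin neurons severalfold without evidently increasing indicator protein, so a constitutive promoter cannot guarantee transferable settings. Whether gonadotrophs do likewise needs testing.

Compare both groups at one nonsaturating setting, then pilot your strongest stimulus in each. If no setting suits both, leave exposure and gain fixed and adjust illumination until baseline histograms match, initially keeping the 90th percentile under about 30% of full scale. Note the delivered power and repeat clipped recordings, since normalization cannot restore lost peaks.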